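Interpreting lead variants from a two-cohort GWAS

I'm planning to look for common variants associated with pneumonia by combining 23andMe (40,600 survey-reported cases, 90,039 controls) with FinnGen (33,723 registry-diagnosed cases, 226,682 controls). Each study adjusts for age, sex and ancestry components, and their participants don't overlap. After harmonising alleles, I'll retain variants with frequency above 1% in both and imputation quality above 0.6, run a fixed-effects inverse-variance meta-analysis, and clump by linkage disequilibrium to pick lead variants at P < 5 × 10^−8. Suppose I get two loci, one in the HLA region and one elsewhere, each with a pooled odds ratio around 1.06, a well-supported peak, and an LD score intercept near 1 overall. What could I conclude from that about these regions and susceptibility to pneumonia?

Picture one participant carrying a risk allele. She has it from conception, meets respiratory microbes daily, and occasionally fails to clear one before her lungs become inflamed. She may recover years before giving a sample, but neither the illness nor the wait changes her inherited genotype. So what we measure is still what she had before falling ill.

What can change is her label. In 23andMe she must remember the diagnosis, while in FinnGen she must reach a clinician and be coded. Forgotten episodes or bronchitis mistaken for pneumonia would mostly dilute our effect. Could a quirk of one route create it? The cohorts carry about equal statistical weight, so a signal confined to one would need an odds ratio near 1.12 there and nothing in the other. That is a large effect for a reporting quirk, and we would see it in the cohort estimates. At an allele frequency of 30%, our pooled standard error is roughly 0.0065 on the log scale, so 1.06 is about nine standard errors from zero and comfortably detectable.

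She also inherits her HLA variants in long blocks whose frequencies vary with ancestry. Could we be measuring ancestry? The within-cohort adjustment and intercept near 1 argue against substantial stratification, although the intercept cannot vouch for an individual locus. An antigen-presentation region is also a very plausible place for a real effect. The long blocks mainly limit our resolution, since the lead variant may travel with many candidate genes.

We can therefore conclude that both regions carry common variation credibly associated with susceptibility to broadly defined pneumonia, at about 6% higher odds per risk allele, perhaps slightly overestimated through selection for significance. The leads mark regions without yet identifying causal variants, genes or a particular HLA allele. Independent replication and fine-mapping are the natural next steps.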